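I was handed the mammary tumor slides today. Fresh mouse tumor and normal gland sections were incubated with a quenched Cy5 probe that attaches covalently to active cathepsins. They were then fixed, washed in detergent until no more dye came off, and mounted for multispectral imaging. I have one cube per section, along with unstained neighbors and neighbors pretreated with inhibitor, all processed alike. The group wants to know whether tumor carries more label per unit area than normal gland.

What belongs in my library depends on what was on the slide when it was imaged. If the probe solution had still been sitting there, I would want separate references for intact and activated probe. Quenched molecules glow a little, sometimes with a shifted spectrum, and a single dye component would credit most of that light to the enzyme.

But these sections were washed to completion. The reacted probe is anchored to fixed protein, and the unreacted probe has gone out with the buffer. There is no pool of intact probe to model, so the ordinary analysis is right.

I'll take autofluorescence from the unstained neighbors and background from bare glass. My one Cy5 spectrum will come from a brightly labeled area, with its autofluorescence subtracted. Then I'll unmix with nonnegative weights, sum the dye component over each region, subtract the matching unstained value, and divide by area. The inhibitor slides will tell me how much labeling depends on the enzyme. I'll report the result as label retained after washing.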